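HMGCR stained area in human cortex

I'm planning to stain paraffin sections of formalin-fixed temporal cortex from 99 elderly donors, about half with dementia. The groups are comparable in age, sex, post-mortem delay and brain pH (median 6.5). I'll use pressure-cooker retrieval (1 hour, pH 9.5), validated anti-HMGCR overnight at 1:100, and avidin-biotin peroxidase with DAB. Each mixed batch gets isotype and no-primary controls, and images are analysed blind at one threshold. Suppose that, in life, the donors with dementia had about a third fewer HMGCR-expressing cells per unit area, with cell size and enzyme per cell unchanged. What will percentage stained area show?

Percentage stained area should be about a third lower in the dementia group. The drop is relative, so if controls averaged 9%, the dementia donors would average roughly 6%.

Stained area is essentially the number of positive cells per unit area multiplied by the stained area of each. With cell size and enzyme per cell unchanged, each remaining cell should cross the threshold just as readily and cover the same area. Cells overlap little in a thin section, so the relationship is close to proportional.

An hour of alkaline pressure cooking could unmask endogenous biotin, which avidin-biotin detection would pick up. To dilute the difference appreciably, though, that background would have to exceed your threshold over a sizeable area, and it would then be obvious in the no-primary and isotype controls. Comparable post-mortem delay and pH, mixed batches and blind analysis leave little reason for staining to favour either group. Donors will scatter and the groups may overlap, but the dementia mean should be near two-thirds of the control mean.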